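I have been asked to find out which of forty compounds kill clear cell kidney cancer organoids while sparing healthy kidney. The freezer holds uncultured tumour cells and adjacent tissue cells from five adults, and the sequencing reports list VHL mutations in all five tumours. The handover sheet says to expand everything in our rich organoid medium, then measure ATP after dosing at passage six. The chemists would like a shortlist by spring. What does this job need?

A rushed shortlist could discard good compounds as unselective, because by passage six I might be comparing normal kidney with normal kidney. Tumour tissue can carry healthy epithelium, and the A83-01 and R-spondin1 in rich medium help it grow while the cancer generally does without them.

The sequencing would steer me wrongly too. VHL loss tempts me to select by withholding EGF, yet these tumours nearly always need it. Nor does a lack of Wnt or TGF-β mutations mean they need the other two.

So I will begin with Advanced DMEM/F12, B27, N-acetylcysteine at 1.25 mM, nicotinamide at 10 mM, EGF at 50 ng/mL and SB202190 at 10 µM. Those doses are customary rather than optimised. My tumour cultures get no A83-01, R-spondin1, noggin or FGF10. Y-27632 at 10 µM covers dissociation and the first week. I will seed around 20,000 cells per 40 µL dome, above 75% Matrigel, and allow two to three weeks for each 1:2 or 1:3 split.

Alongside that, I need to test the recipe. I will put equal numbers of tumour and adjacent cells into rich medium and into every version with a single ingredient missing. A fortnight later, I will express each count as a fraction of that sample's rich-medium count. An ingredient goes if the tumours stay around one, especially if the normals fall. This should also expose the occasional EGF-independent tumour. I must look at shapes as well, since losing SB202190 can make organoids cystic. Then I will try all the omissions together for several passages, in case the ingredients were substituting for each other.

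I don't know how strongly this protects a mixed culture. Before dosing, I will therefore check histology, mutations and copy number against each original tumour, and plot 3p loss and VHL allele fraction by passage. Any line whose mutant fraction is sliding stays out of the screen.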